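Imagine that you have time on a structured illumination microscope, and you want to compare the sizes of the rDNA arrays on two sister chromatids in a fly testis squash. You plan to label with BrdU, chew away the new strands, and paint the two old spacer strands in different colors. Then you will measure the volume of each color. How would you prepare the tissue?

You might pick the familiar 45% acetic acid fixative. But fly testes fixed in it give signal in this procedure with no BrdU at all. We have that from day-to-day lab work, rather than a head-to-head measurement. And sharper optics cannot tell you why a probe bound, so your beautifully resolved volume need not represent one sister's old strand.

A milder acid mixture does give signals you can assign to sisters. So fix for 4–5 minutes in 13% acetic acid/4% formaldehyde, and bring an identically processed BrdU-free slide to the same imaging session.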